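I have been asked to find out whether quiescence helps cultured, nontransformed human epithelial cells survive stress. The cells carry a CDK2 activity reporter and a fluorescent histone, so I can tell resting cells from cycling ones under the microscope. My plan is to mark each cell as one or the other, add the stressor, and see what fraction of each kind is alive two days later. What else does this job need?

Above all, I need to keep reading CDK2 after dosing. Stress rapidly turns cycling epithelial cells quiescent, from about a fifth to most of them. My "cycling" group could become largely quiescent, so equal survival would not rule out protection.

I'll image every 12 minutes, for 16–24 hours before treatment and two days after, taking the reporter's cytoplasmic/nuclear ratio. A cycling lineage converts if its daughters stay at or below 0.5 from 3 hours after anaphase, or its ratio drops below 0.6 without mitosis. Death is histone condensation without division, and a lineage ends with its last member.

I expect persistent cyclers to fare worst. Cells that die before they can convert count as persistent, which may flatter converters, so I'll also classify survivors at a fixed time and count only later deaths. Conversion gets no credit if its advantage disappears.

I'll plot separate Kaplan–Meier curves for already quiescent, converting and persistently cycling lineages, and cross-check with wild-type and p21-knockout wells under stress and vehicle, since knockouts lack spontaneous quiescence.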